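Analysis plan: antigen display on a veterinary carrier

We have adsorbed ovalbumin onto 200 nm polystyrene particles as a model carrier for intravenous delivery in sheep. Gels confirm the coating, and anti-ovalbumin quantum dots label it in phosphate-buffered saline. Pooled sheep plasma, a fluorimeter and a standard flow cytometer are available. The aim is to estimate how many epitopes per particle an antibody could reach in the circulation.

The primary measurement will be labelling in 50% plasma, with buffer run alongside. Adsorbed coatings can give only about 5–20% of their buffer fluorescence there, even without free target, so a buffer count could be ten to twenty times too high. Loosely associated proteins probably screen the epitopes.

1. We will start near 10¹¹ particles/mL and increase the concentration until side scatter separates from the blank. Single particles disappear into noise, so each event must contain many. An illuminated volume of 2 pL would hold 200 at this starting concentration.
2. We will set thresholds on medium containing only probe, then fix concentration, flow and detector settings. One twentieth of the buffer signal must be distinguishable from background.
3. We will check the plasma for free or cross-reacting target and deplete any present. Probe will be titrated in each medium for an hour at 37 °C with agitation, and samples read unwashed.
4. Background-subtracted means will be fitted to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is its half-saturating value and h is the Hill slope. We will compare the plateaus, Fmax.
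5. Washed, labelled particles will be read by cytometry and fluorimetry against dots from the same batch. With about one antibody per dot, dots per particle at saturation approximate accessible epitopes.
6. Plasma-exposed particles will be washed and labelled in buffer to test epitope retention. Poor recovery will prompt a gel for protein exchange or further adsorption.
7. Buffer-labelled particles will be washed and read in plasma to test optical interference. If both controls match buffer and free target is negligible, we will attribute the drop to hindered binding.

Counts will be reported as semi-quantitative averages that do not establish uptake. The expected drop rests on few targets, so our paired titrations will determine its size for this carrier.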